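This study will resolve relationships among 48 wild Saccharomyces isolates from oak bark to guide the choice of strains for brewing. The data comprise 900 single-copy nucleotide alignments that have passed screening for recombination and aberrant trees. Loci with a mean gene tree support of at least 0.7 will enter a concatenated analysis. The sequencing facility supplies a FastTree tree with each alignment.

Selection will use trees recomputed with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`. Each locus will receive its mean internal SH-aLRT support, including zeros, divided by 100. The facility's trees will not determine inclusion, because FastTree reports substantially higher SH-like supports and could leave a 0.7 criterion excluding almost nothing. As that expectation rests on limited bacterial evidence, we will tabulate both programs' pass rates for these yeasts. Any later move to FastTree will require a new cutoff, matched to IQ-TREE's selections and confirmed on separate loci.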